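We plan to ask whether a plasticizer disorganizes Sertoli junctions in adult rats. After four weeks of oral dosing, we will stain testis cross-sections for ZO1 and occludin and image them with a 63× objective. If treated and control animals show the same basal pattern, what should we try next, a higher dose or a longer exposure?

Consider first that you would be inferring a working assembly from the presence of its parts. Presence is easier to achieve, so it flatters the result. Batches of antiviral particles can likewise give normal counts yet protect poorly, probably because many lack the active RNA.

Your basal signal resembles that count. A mesh sliced edge-on gives dots and arcs even when torn, so you might dismiss a damaging dose. In mice, ZO1 and occludin can colocalize in sections despite a fragmented network, and I would suspect the same in rats.

Keep the dose and examine whole tubules stained for ZO1. Project confocal stacks of the near surface and look for interrupted cell borders, after confirming that your preparation gives a connected mesh in control rats.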